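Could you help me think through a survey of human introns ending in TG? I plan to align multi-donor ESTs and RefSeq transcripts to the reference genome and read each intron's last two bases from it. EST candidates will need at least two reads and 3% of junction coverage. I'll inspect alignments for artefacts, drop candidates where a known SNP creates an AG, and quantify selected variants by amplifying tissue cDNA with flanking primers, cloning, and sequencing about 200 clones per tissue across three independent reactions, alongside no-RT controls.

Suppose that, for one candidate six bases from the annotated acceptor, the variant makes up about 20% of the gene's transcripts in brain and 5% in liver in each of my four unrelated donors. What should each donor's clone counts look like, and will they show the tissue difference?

I start with what clone counting relies on. It works for templates, such as two alleles, that amplify and clone equally well. These isoforms share both primer sites and differ by only six bases, so they fit that requirement. Any small bias should also act similarly in both tissues, whereas erasing this difference would take a nearly fivefold tissue-specific distortion of the isoform ratio.

Reading splice sites from the reference also assumes that it matches the donors. Could the TG really be an AG? An uncatalogued allele would probably be rare, so I wouldn't expect it in all four unrelated people. A reference error would affect everyone, but such errors are rare, even allowing that a search for unusual sites enriches for them. Checking independent genome sequences would settle that cheaply. Either way, it would change the label on the acceptor and leave the clone counts alone.

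That leaves sampling. With 200 clones, I get a binomial standard deviation of about 5.7 clones in brain and 3.1 in liver, assuming each reaction starts with plenty of cDNA molecules. The expected gap of 30 clones is about 4.7 times its standard error.

So I expect each donor to give about 40 variant and 160 annotated clones in brain, against 10 and 190 in liver. Roughly 95% of variant counts should fall within 29–51 and 4–16 respectively. The tissue difference should show clearly, very probably in all four donors.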